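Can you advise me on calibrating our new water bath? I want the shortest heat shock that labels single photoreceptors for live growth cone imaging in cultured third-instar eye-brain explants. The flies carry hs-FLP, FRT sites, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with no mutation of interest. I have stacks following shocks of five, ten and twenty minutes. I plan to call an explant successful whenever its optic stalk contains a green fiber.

That criterion could make every duration look perfect. Tub-Gal80 is not expected to silence GFP in Bolwig's nerve, the larval optic nerve, so even uninduced explants should have one fluorescent bundle leading through the stalk into the brain. Add a zero-minute group of the same genotype to check this, as the supporting evidence is only qualitative. Identify the nerve, which has no cell bodies in the disc, and disregard it. Record success only when an axon connects to a green disc cell, then choose the shortest shock that reliably gives isolated cells.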